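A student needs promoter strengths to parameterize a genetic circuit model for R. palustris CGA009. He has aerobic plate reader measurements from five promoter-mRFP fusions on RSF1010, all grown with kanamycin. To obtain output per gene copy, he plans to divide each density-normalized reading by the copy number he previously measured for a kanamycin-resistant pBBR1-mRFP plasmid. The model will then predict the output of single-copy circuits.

A hasty calculation could greatly underestimate output per copy, distorting every prediction.

**Why is his divisor unsafe?** Kanamycin can maintain pBBR1-mRFP well while leaving most cells without RSF1010-mRFP, despite continued growth.

**What should he measure?** He needs qPCR on total DNA from each actual strain. Marker copies divided by chromosomal dxs copies gives the copy number, and anything below one signals poor maintenance.

**How should he obtain better parameters?** He should rebuild with gentamicin resistance, confirm that 300 µg/mL stops wild type quickly and irreversibly, and remeasure fluorescence and copy number together.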